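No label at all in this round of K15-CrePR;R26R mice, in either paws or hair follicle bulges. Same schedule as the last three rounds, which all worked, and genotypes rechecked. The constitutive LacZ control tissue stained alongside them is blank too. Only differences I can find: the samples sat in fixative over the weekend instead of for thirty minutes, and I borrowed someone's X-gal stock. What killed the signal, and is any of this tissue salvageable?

The weekend fixation almost certainly inactivated the beta-galactosidase. Your blank constitutive control points to detection rather than induction, with bad X-gal the second suspect.

Stain control tissue fixed for thirty minutes with both borrowed and fresh X-gal (1 mg/ml, 37°C, overnight, in the dark). If both turn blue, it was fixation. If only the fresh works, restain your samples with it. If neither does, remake the staining buffer.

Lost enzyme activity won't return, but the protein may still be detectable. Move the tissue into PBS and try anti-beta-galactosidase staining with citrate retrieval, testing the overfixed control and a LacZ-negative tissue first. RNAscope for lacZ is the fallback, and the tissue remains fine for histology.

Next time, fix for thirty minutes, wash, and hold in cold PBS if you must pause.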